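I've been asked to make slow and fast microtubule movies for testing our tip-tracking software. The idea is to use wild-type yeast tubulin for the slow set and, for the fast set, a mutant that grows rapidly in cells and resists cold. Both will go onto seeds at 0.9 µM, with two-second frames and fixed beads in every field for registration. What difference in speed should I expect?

Stage drift would normally top my list, but the beads let me subtract it. I'm less comfortable putting a protein that may be primed to assemble at the high end of the normal protein's range. Orderly growth from seeds lasts only while the surrounding subunits remain dispersed. Strengthen their attraction and they may gather throughout the solution at a loading that used to be safe.

So I can't promise any speed ratio. At 0.9 µM my fast set could contain a thicket of free microtubules, or no growing ends at all, and I might abandon a mutant that would film well with less protein. It could also just match wild type, since speed in cells doesn't always survive purification.

Before recording the test sets, I'll check wild type at 0.5, 0.7 and 0.9 µM and scan the pure mutant from 0.9 down to 0.1 µM. Its good movies may come from around 0.2 or 0.3 µM, too dilute for wild type. I'll measure several workable concentrations. If the proteins share none, the slopes of rate against concentration will tell me which has the higher apparent on-rate, while I sort the movies by their measured speeds.

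If no dilution gives trackable ends, I'll try 0.25, 0.35 and 0.45 µM of each protein together, against wild type at the same totals. The evidence for this is narrow, so I won't count on a faster set. I'll also confirm that 0.45 µM wild type doesn't grow alone, and file those movies as a 1:1 blend.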